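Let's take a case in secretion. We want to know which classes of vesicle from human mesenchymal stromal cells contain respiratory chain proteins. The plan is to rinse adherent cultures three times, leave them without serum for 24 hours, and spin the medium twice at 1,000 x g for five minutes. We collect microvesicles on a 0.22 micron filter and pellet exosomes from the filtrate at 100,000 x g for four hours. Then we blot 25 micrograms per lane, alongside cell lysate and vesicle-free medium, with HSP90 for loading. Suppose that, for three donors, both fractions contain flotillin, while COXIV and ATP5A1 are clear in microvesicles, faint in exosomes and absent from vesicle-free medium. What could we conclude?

Your loading scheme comes from work on cell lysates, where samples have similar compositions and a housekeeping protein is a steady share of the total. Vesicle classes need not package HSP90 equally, so I would compare by your 25 micrograms, supported by a total protein stain. Residual serum protein could also dilute the exosome lane, but turning a clear band faint would take a severalfold dilution. Three rinses, serum-free collection and readily detected flotillin make that an unlikely explanation for the whole difference.

The separation also borrows an assumption, namely that the particles being sorted by size are secreted vesicles. A 1,000 x g spin removes cells and nuclei but leaves many free mitochondria and small apoptotic fragments, which your filter would catch. Because vesicle yields are small, rupture of a few percent of the cells could contribute visibly, and neither flotillin nor the blank medium lane would reveal it. However, these cells generally tolerate a day without serum, rinsing removes earlier debris, and they are known to shed mitochondrial material in large vesicles. I would therefore regard debris as a possible contributor rather than the likeliest main source, and check cell death at harvest.

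You could conclude that, in all three donors, released COXIV and ATP5A1 are associated with particles and are enriched, per microgram of protein, in the microvesicle fraction relative to the exosome fraction. Large vesicles are the likeliest carriers. The faint exosome bands could be either minor cargo or fragments that passed through the filter. The blot does not establish enclosure within vesicles or the presence of intact, respiring mitochondria, which would need electron microscopy and a functional assay.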